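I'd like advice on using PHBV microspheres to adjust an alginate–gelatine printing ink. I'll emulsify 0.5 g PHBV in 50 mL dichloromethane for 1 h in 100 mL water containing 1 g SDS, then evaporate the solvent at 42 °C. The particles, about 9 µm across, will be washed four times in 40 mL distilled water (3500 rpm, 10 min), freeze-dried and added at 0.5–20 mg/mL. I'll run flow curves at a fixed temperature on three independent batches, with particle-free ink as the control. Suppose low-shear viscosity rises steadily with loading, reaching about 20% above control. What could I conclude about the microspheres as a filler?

Let's start with volume. At roughly 1.25 g/mL, 20 mg/mL PHBV occupies 1.6% of the ink. Einstein's relation gives about 4% thickening for separate solid spheres, so 20% needs an effective volume near 7%, or some interaction with the polymers.

Could leftover SDS supply that by binding gelatine? We would need roughly millimolar levels. We start at 35 mM, and if each wash leaves 2 mL behind, four washes dilute it about 160,000-fold. Adsorbed SDS adds little: roughly 0.5 m²/g of surface at 1 mg/m² gives 0.04 mM at top loading. To matter, trapped SDS would have to make up over 1% of the powder and leach out, which is unlikely after these washes.

Next we consider the particles themselves. Porosity, clusters left by freeze-drying and gelatine bridging can all increase their effective volume. A severalfold increase is plausible, especially at low shear, where weak clusters survive.

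We can therefore conclude that the microspheres are a modest, dose-dependent thickener, although simple solid-sphere crowding explains only about a fifth of the rise. Clustering or polymer interaction probably supplies the rest, and a gap that narrows at high shear would support that. Better printability still needs recovery measurements and a print test.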